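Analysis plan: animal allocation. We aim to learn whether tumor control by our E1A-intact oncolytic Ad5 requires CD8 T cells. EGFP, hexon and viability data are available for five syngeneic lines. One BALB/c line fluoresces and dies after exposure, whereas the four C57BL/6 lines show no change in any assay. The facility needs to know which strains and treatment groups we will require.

Base the animal order on E1A expression, and measure it in all five lines first. The existing assays can miss infection that stops after early genes. Cells in that state may still increase MHC I and CD80 and respond in vivo, so ordering only BALB/c mice could exclude useful models.

Eligibility will be decided by Western blots 24 and 48 hours after 0, 10, 100 and 1,000 PFU per cell. Controls will be permissive human cells and samples washed immediately after inoculation. Faint bands will go to RT-qPCR with a no-reverse-transcriptase control. Newly expressed E1A qualifies a line. Exclusion requires undetectable E1A at the highest dose with a working positive control.

For eligible lines, we will report treated-to-mock ratios of background-subtracted median MHC I and CD80 fluorescence, using all live cells at 100 PFU per cell in three independent experiments.

Because the precedent is a single model, each chosen line needs its own efficacy test with vehicle, live virus, UV-inactivated virus and unarmed vector. CD8 depletion will follow in responding models.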